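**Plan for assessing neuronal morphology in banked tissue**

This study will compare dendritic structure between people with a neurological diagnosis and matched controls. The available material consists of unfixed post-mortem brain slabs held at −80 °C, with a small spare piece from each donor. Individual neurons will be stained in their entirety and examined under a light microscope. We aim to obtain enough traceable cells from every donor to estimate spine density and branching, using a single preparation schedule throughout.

**Rationale.** Golgi-Cox impregnation will take place in ice water for 30 days. The customary room-temperature or 37 °C incubation encourages diffusion, but previously frozen, unfixed brain autolyses rapidly when warm. Room temperature may show only around a quarter of the neurons obtainable near 0 °C, and spines also suffer badly. We accept some loss of dendritic reach to avoid this.

**Preparation.**

1. A solution of mercuric chloride, potassium dichromate and potassium chromate, at 1% each, will be made under toxic-chemical precautions and cooled beforehand. Silver nitrate will not be substituted, as it mainly marks vessels at low temperature.
2. Each slab will be softened just sufficiently for trimming to 3 mm and submerged without delay.
3. Jars will be sealed, shielded from light and surrounded by ice water. A rota will ensure that ice is always present, including at weekends. Refrigeration at 4 °C is the fallback.
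4. Fresh, precooled solution will be introduced on days 1, 8, 15, 22 and 28.
5. Tissue will be removed on day 30, given three days in 30% sucrose, cryosectioned at 100 µm, developed and mounted.

**Measurements.** We will record somata per field, spines per 100 µm and Sholl intersections at matched regions and depths. Stained vessels, which are expected in unperfused brain, will be excluded. Completion will be judged from spines and branches in spare tissue. Soma numbers level off by about the halfway point and would prompt us to stop too soon. Sparse labelling will not be remedied by warming, since decay may be its cause.

**Limitations.** Support for this schedule is modest and chiefly cerebellar. Frontal cortex can be stained cold, but the size of the benefit there is unknown. We will check yield and distal filling against a warmer piece from the same donor, region and depth before interpreting total dendritic length.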